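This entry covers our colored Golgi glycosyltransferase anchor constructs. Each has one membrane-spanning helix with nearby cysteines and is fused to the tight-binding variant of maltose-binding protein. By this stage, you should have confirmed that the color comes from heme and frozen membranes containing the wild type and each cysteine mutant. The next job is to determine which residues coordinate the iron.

A Soret spectrum shows only the ligands that survive purification, and detergent can remove one while heme remains. Relying on one detergent can therefore undercount cysteines.

1. Make fresh Triton X-100, because peroxides distort heme spectra.
2. Divide wild-type membranes in 50 mM Tris, pH 7.4, and 150 mM NaCl between 1% Triton and 2% dodecyl maltoside. This essential comparison exposes detergent sensitivity.
3. Mix for an hour at 4°C, then spin at 40,000 × g for 30 minutes to remove insoluble material.
4. Purify on amylose, keeping 0.1% Triton or 0.2% dodecyl maltoside present for solubility. Elute with 10 mM maltose.
5. Scan against matching buffers to subtract background. Bands near 370 and 450 nm suggest two thiolates, whereas one at 370–385 nm suggests one thiolate or free hemin.
6. Compare mutants in the detergent preserving six-coordination, since prior ligand loss masks their effects.
7. Verify binding by gel filtration and ligation by electron paramagnetic resonance, because band positions are only suggestive.
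8. Report both detergents. Evidence favoring Triton is narrow, and neither establishes native coordination.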